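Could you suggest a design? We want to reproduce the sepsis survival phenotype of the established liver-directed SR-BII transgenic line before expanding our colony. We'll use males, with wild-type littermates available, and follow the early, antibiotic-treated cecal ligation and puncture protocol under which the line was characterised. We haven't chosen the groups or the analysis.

An extra lipoprotein receptor in the liver makes me ask whether another organ is going short. For that to distort survival, the shortage must be deep enough to impair the organ's output. It can be with SR-BI overexpression, where the adrenals lose almost all their lipid, probably through diversion, and make too little corticosterone during sepsis. The resulting deaths can pass for an immune defect.

Your mice, however, carry the splice variant SR-BII. Under your conditions, that line loses some adrenal lipid but shows neither a significant corticosterone deficit nor significant steroid rescue. The evidence is limited, but it concerns the very line, sex and protocol that you are repeating.

Use the ordinary two groups, transgenics and littermates. Size them for the expected mortality difference, operate blind in random order, apply identical humane endpoints, and compare seven-day survival by log-rank test.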